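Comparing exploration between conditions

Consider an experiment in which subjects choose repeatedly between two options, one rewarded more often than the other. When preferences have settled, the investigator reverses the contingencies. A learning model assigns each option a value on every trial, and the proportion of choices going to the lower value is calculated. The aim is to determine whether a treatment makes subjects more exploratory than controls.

The important detail is that the option devalued by reversal is also the one most practised. After the fitted values cross, habitual and exploratory choices of it receive identical scores, even in late trials.

An informal, unvalidated check compares the treatment effect on the pre-reversal plateau with that late after reversal. Comparable increases favour general randomness. An increase restricted to the later period, with runs on the practised option, requires fitting both habit and slow relearning.

A choice trace is the first candidate remedy to try. Initialise H at zero for each option and update it by H ← H + η(c − H), where c indicates whether that option was chosen and η is estimated. Model the practised option's probability as logistic(βΔQ + κΔH), where ΔQ and ΔH are its advantages in value and trace. Compare treatment effects on κ, β and learning rate.

To expose the confound, pass simulated agents differing only in habit, randomness or learning rate through the complete analysis. Where they cannot be distinguished, name the measure "lower-value choice rate" and state the competing accounts.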